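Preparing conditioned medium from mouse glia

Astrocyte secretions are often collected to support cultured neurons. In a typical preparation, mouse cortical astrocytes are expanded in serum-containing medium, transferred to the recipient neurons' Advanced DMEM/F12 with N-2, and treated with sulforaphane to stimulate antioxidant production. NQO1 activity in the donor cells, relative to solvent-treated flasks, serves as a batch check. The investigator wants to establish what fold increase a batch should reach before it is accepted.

An acceptance threshold is meaningful only if the donor cells have room to respond. In human astrocytes, Advanced DMEM/F12 medium can elevate Nrf2 activity without neurons, cAMP or GDNF, and activators acting through Keap1 can then give about 1-fold induction. Sulforaphane also acts through Keap1, so strongly activated batches might fail the check. The evidence is limited to human cells, and mouse cultures need their own test.

Seed astrocytes at production density in maintenance medium, the collection medium and Neurobasal with B-27, matching the planned exposure time. Treat each with solvent or 10 nM CDDO-Me for about 30 hours, then assay NQO1 within its linear range. Divide each solvent value by the maintenance solvent value to obtain the baseline shift. Divide treated by solvent within each medium to obtain induction.

A large shift with induction near 1 suggests saturation. Nrf2 siRNA should remove the shift, whereas non-targeting siRNA should not. Replace the basal medium before adjusting supplements or adding flasks. Set the threshold only after confirming that the replacement permits sulforaphane induction and supports the recipient neurons.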